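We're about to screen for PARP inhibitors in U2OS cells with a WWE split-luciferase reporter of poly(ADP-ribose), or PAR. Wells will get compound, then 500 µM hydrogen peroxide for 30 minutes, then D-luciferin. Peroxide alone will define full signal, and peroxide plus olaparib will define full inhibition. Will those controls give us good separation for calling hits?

Your signal appears when WWE domains bind PAR and reunite the luciferase halves. In this setup it builds over approximately 12.5–50 µM peroxide but is suppressed at greater doses, so 500 µM can squeeze your controls together. Titrate twofold through 3–400 µM, normalize to vehicle, and stimulate the screen just below the peak, probably at 25 µM. Put compounds through the matched nonbinding R163A line too, since similar dimming there disqualifies a drop as evidence of reduced PAR. Advance compounds that block the sensor's rise and spare the mutant.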